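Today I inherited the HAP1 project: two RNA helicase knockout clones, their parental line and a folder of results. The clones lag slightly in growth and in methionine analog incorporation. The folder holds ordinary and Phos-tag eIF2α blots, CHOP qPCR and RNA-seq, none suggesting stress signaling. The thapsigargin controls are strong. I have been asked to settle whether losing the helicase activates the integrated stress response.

I'm tempted to count the negatives as independent votes, but adaptation in established clones could suppress them all at once. And thapsigargin is far too strong a control for the slight activation I'd expect. For now I can only say "markers unchanged."

I need to see ATF4 translation itself. I'll put mCherry behind its two upstream open reading frames, with GFP on a second identical promoter, because these cells translate less overall. I'll stay under 50% transduction and sort everything the same way.

I'll book four cytometer days, each counting as one replicate, with at least 5,000 singlets per sample. Pending titration, conditions are vehicle, 500 nM ISRIB for 24 hours, and 250 nM thapsigargin overnight for inducibility. R will be median per-cell mCherry/GFP over that day's parental vehicle median.

What would convince me? Both clones must repeatedly exceed 1, then move back with ISRIB and with BFP-tagged helicase, compared against BFP alone. I'll also inspect the raw colors and test whether ISRIB affects knockouts more than parents.

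No validated threshold exists, so ideally I'll confirm that endogenous ATF4 gains ribosome footprints without gaining mRNA.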